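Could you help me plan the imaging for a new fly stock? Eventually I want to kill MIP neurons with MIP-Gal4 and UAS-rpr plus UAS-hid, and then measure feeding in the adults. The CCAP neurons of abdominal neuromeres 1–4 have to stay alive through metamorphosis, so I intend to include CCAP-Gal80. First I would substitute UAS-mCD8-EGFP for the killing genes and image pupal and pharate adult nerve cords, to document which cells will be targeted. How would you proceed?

Build the stock around Burs-Gal80 or Pburs-Gal80 instead. The neurons you need alive are critical for pupal ecdysis, and in wandering third-instar larvae CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in them. Both bursicon lines suppress that signal. Whether they keep this edge at later stages or against rpr and hid remains unproven, but they are the better starting point, and you can't assume that CCAP-Gal80 would prevent cell death.

Then image the reporter version beside a no-Gal80 control at both planned stages. Include wandering larvae, since a cell killed early stays lost. Co-stain with anti-EGFP and anti-MIP, which works in larvae, and use the control to verify it in older tissue. Look for MIP without EGFP in the protected cells of all four neuromeres, and for EGFP in your intended targets.

Once that passes, bring in rpr and hid, and stain for MIP again to see that the protected cells survive. Successful ecdysis alone doesn't demonstrate complete protection. Run the feeding assays on the bursicon Gal80 genotype that keeps those cells.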